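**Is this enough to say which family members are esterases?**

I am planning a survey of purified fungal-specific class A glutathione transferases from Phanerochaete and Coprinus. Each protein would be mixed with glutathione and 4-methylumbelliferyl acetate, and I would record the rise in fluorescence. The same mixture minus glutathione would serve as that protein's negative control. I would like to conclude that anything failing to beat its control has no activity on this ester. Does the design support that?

**Best answer**

Treat the wells with and without glutathione as two separate assays, and give each an enzyme-free blank. Your present design cannot support the conclusion, because its negative control may contain real catalysis.

Class A enzymes from P. chrysosporium and C. cinereus slowly hydrolyse this ester by themselves. Some go faster in 5 mM glutathione, whereas others become undetectable, and you would wrongly discard that second group. Glutathione also cleaves the ester directly, so beating your control would not even prove enzyme activity.

For each protein, calculate two numbers from initial slopes:

- Take enzyme in plain buffer minus plain buffer, with ester in both.
- Take enzyme in 5 mM glutathione minus 5 mM glutathione alone, again with ester in both.

Begin at 2 µM protein and 200 µM ester, pH 8.0, and collect readings every minute for an hour. Dilute any strongly accelerated isoform, which can empty the well of substrate within minutes.

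Report activity when either number is clearly positive, and reserve "inactive" for proteins where neither is.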